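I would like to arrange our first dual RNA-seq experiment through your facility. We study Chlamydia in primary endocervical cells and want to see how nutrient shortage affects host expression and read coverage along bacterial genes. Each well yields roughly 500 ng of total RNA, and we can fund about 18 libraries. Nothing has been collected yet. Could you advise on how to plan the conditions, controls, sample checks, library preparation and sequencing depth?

I'd run six conditions in three biological replicates, ideally separate donors: infected and mock cultures, each fed, briefly starved or starved longer.

1. Pilot the timing, aiming for at least 50% infection without cycloheximide. Try 2 and 8 hours of starvation, harvesting everything 24 hours after infection.
2. For tryptophan, withdrawal can induce trpRBA without reducing 3′ coverage, probably because host tryptophan remains. Pilot adding 120 µM indolmycin to the longer starvation, mocks included, to block tRNA charging. Extend treatment if ytgD:ytgA and ytgCR 3′:5′ qPCR ratios don't fall below fed controls.
3. Reserve parallel wells for inclusion staining, genome copies and infectious progeny, since starvation changes bacterial load.
4. Lyse directly, treat with DNase and aim for RIN 8 or above.
5. Make stranded libraries from 100 to 250 ng, depleting human and bacterial rRNA. Poly(A) selection loses bacterial transcripts.
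6. Sequence shallowly first, then budget 50 to 100 million read pairs each, targeting 5 million bacterial non-rRNA pairs for coverage analysis.

If bacterial reads are scarce, add hybrid capture. Please send us your strain, nutrient and pilot results before collecting.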